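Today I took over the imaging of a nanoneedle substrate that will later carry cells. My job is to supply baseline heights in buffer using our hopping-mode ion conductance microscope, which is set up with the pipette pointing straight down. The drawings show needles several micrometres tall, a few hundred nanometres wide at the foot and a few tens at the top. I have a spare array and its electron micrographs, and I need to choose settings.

Most people would scan vertically and correct for tip broadening afterward. That assumes the needles stop the pipette. Walls nearly parallel to it hardly reduce the current, so I might reach the setpoint only at the floor and lose the needles entirely.

I will calculate arctan[(base width − tip width)/(2H)] for height H. A few degrees, with an apex no wider than my aperture and well under a pixel, predicts a nearly blank map. Finer pixels cannot make walls more detectable.

In that case I will incline the pipette and hopping axis to θ ≈ 33° above the substrate. Hops must exceed H/sin θ for isolated needles, and I can rotate the sample to see into shadows of length H/tan θ. After slope correction, I will obtain height from w sin θ + u cos θ, with w back along the pipette and u perpendicular and upward.

No cutoff angle is established, so the spare goes first. I will compare it with its micrographs, inspect it for damage and measure grid noise at that tilt.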